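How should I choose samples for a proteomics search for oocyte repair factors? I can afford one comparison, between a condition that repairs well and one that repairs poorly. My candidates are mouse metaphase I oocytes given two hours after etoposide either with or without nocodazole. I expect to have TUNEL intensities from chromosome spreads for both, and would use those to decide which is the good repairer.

Picking the dimmest TUNEL group is the usual approach, but here it would make still-damaged oocytes your model of good repair. Recovery in nocodazole pushes TUNEL lower despite substantial remaining damage, and drug-only or freshly damaged controls won't warn you. Your protein hits would inherit that mistake.

First run comet assays on undamaged, freshly damaged and recovered cells under both conditions. Compute the fraction left in each replicate: (recovered − undamaged)/(freshly damaged − undamaged). If one condition clearly leaves less, make it your good repairer. Otherwise, choose another comparison for the proteomics.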